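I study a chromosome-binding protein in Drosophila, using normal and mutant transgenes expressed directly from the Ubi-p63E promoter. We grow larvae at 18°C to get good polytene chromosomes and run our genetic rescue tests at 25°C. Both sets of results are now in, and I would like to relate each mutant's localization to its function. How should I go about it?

Ordinarily you would pair the results by genotype, but identical genotypes need not contain identical amounts of protein. Ubi-p63E can give more at 18°C, opposite to GAL4/UAS, so your spreads may hide defects behind extra protein. Repeat the decisive comparison with both assays at one rearing temperature and equal copy number. Because the evidence is limited to MSL1 plus MSL2 at 86Fb, also blot your own tissue from both temperatures. Divide the loading-normalized 18°C signal by the 25°C signal. Ratios consistently above one across independent rearings suggest that your assays used different doses.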